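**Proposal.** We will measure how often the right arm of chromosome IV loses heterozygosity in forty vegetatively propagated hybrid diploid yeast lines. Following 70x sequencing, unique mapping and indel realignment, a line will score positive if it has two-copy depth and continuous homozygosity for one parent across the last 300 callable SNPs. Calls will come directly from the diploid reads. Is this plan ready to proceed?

**Review.** Deletion or chromosome loss is the obvious objection, and the depth requirement answers it.

The plan does resemble searches in which uncommon errors, given enough opportunities, masquerade as uncommon events. For that to happen, a few mistakes must suffice to make a call. They can when a tract rests on under ten SNPs, especially two or three, and such tracts are sometimes contradicted by spores, probably because the diploid was genotyped wrongly.

Every positive here, however, needs 300 concordant markers. That is far inside the range where diploid calls hold up at this coverage, and spans much more DNA than a local pile of misaligned reads could cover. I recommend proceeding as written and scoring the lines directly from their diploid sequences.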